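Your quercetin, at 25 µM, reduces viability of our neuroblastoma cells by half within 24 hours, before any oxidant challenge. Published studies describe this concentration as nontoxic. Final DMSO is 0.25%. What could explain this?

The likeliest explanation is that quercetin is oxidizing in the medium, generating hydrogen peroxide and reactive quinones. This happens within hours, particularly in DMEM. Low serum, sparse cells and pyruvate-free medium all increase the damage, so compare these with the published conditions. Some neuroblastoma cultures, especially undifferentiated ones, are also directly sensitive at 25 µM, through growth arrest or apoptosis.

DMSO at 0.25% is usually tolerated, but confirm that with a matched vehicle control. Also recheck the stock calculation and look for crystals in the wells, since precipitation can expose cells to high local doses.

To separate these, run 1 to 50 µM from a fresh stock, with and without catalase at about 100 to 200 U/mL, alongside your old stock at 25 µM. Rescue by catalase implicates peroxide, while toxicity from only the old stock means it should be replaced. Toxicity that persists with fresh stock and catalase suggests direct sensitivity. Use cell counts with a dead-cell stain, which distinguish death from slower growth and avoid quercetin's direct reduction of MTT.

For protection experiments, use the highest dose leaving at least 90% viability, probably 5 to 10 µM, or pretreat for 1 to 4 hours and wash out. Store single-use DMSO aliquots in the dark at −20 °C and dilute just before dosing.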